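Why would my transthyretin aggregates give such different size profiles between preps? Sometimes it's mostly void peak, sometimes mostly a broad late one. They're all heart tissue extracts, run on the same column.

Most likely the extraction is releasing or breaking up the fibrils to different degrees. Intact fibrils run in the void or never enter the column, so small changes in homogenisation or clarification can leave you with mostly large material or mostly soluble protein. Fix the tissue to buffer ratio, washes, homogenisation time and spin, and run extracts fresh after the same delay.

Next is the tissue itself. Amyloid is patchy, patients differ, and residual blood contributes native TTR tetramer of about 55 kDa, which could be your late peak. Powder and mix the frozen tissue before dividing it, and wash it well in cold saline. If you're following only A280, that peak could also be haemoglobin or myoglobin, so blot the fractions for TTR.

The third possibility is sticking to the column, especially if the late peak elutes after native TTR or recovery is poor. Clean the column and keep at least 150 mM salt in the buffer.

To separate these, extract two portions of one powder side by side and inject each twice, with native TTR as a marker. Differences between injections implicate the column or storage, differences between portions implicate extraction, and agreement throughout points to the tissue. Keep the pellets and blot them too. If most TTR is there, differential centrifugation will compare your preps better than SEC.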